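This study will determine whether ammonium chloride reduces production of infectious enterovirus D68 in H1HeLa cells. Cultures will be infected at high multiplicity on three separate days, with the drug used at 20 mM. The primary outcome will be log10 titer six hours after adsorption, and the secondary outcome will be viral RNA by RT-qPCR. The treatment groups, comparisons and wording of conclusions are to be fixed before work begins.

The conventional analysis compares untreated cultures with cultures treated throughout, but it can make an inhibitory dose look inactive. In this system, exposure from the end of adsorption delays growth by about an hour and leaves final titer and RNA normal. The same dose first given at three hours sharply lowers titer and reduces RNA. Neither repeat days nor a second readout can uncover this if they share one schedule.

Each day will therefore include four groups. Two will receive drug, starting either at the end of adsorption or at three hours, the middle of the exponential rise. Each will have a drug-free partner with matching medium changes. Drug will remain until all groups are harvested at six hours.

For each schedule, we will subtract treated log10 titer from control log10 titer, and then compare the two reductions. RNA will be analyzed likewise. A larger reduction after the three-hour addition will be reported as a drug-sensitive window, since timing does not identify the affected step. Normal yield under continuous exposure will be reported as applying to that schedule only.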